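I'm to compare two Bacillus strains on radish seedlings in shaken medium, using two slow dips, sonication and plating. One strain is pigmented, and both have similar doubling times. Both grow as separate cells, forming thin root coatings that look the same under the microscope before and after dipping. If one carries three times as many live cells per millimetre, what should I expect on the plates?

I'm discarding liquid before counting, which can skew a comparison when one sample loses more of its target. With floc-forming Bacillus, thick biofilm shears off the root, and a strong colonizer can score poorly.

That requires a substantial layer that comes away. These strains build no such layer, and their coatings stay put through the dips. The rinse should mainly remove carried-over medium and free cells, as intended.

I expect roughly a threefold difference, or about half a log unit, within sampling error. I'll dip, sonicate and plate as usual, and compare colony counts per millimetre directly.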